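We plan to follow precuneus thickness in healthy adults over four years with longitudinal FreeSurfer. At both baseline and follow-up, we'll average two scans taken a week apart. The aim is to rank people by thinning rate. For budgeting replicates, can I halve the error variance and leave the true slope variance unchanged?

Whenever an average is expected to improve reliability, I ask whether it also removes real variation. That requires ingredients with different true changes. Cortical regions have them, which is why whole-cortex averaging sacrifices slope variance along with error and performs much like a typical region.

Your ingredients are the same region in the same person, a week apart. Age-related thinning over that week is negligible, so both scans carry the same long-term signal and none of it cancels.

Go ahead with the standard calculation for independent visits. With slope variance S and single-scan error variance E, your duplicates raise reliability from S/(S + E/8) to S/(S + E/16). Leave S as it is.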